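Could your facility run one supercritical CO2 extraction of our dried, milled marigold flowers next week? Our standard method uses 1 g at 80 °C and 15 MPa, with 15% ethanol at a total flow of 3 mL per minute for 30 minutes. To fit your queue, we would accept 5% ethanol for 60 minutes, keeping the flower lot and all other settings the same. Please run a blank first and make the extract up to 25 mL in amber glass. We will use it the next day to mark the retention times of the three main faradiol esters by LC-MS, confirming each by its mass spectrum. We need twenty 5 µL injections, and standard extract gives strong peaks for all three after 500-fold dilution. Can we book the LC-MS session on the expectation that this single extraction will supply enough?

Twenty injections of 5 µL consume 100 µL, a tiny part of 25 mL even allowing for dead volume in the vials. The modified run also delivers only about 9 mL of ethanol, against the usual 13.5 mL, so the collected extract will fit the flask. Sufficiency therefore depends on concentration.

The reduction in ethanol could lower that concentration appreciably. At 80 °C and 15 MPa, carbon dioxide has a fairly low density and is a modest solvent for molecules as large as faradiol esters, so the cosolvent matters. Doubling the time may not fully compensate. However, the standard extract gives strong peaks after 500-fold dilution. If recovery fell to a tenth of normal, a 50-fold dilution would give about the same signal, and at a hundredth, a fivefold dilution would. These esters are lipophilic, the flowers are milled and from the same lot, and some ethanol remains. Nothing suggests the nearly complete failure needed to exhaust that margin.

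Could the weaker solvent lose one ester selectively? The three share a triterpene core and differ only modestly in fatty acid chain length, so their proportions may shift, but one is very unlikely to vanish while the others extract. Altered proportions would matter for quantifying the flowers' composition, whereas marking retention times requires only an identifiable peak for each. A different mix of accompanying compounds is similarly tolerable, because each assignment will be checked by its mass spectrum. The blank addresses carryover from earlier users, and one night in amber glass offers little opportunity for serious degradation.

The exact yield cannot be predicted from these facts, and the extract may need less dilution than usual, which is an ordinary adjustment at the instrument. It is nevertheless very likely to supply far more than the session requires, and a trial extraction would use queue time with little prospect of changing the decision. The single run at 5% ethanol for 60 minutes can proceed as proposed, and the LC-MS session can be booked.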